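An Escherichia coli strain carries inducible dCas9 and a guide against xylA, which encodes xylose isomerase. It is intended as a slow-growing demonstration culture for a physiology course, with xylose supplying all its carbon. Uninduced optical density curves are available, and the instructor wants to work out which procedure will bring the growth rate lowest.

Optical density sums all cells, so measured growth rate is their biomass-weighted average. Inducing at inoculation may enrich weakly repressed cells, raising that average. This suggests establishing growth first.

Once synthesis stops, stable isomerase falls to 1/2^n after n doublings, so three doublings leave one eighth. Therefore, induce early in exponential growth on xylose, while blank-corrected readings satisfy log2(plateau OD / current OD) > 3.

The minimum rate can approach half that obtained by inducing at inoculation. The mechanism and its reach across species are unconfirmed, so try both timings.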